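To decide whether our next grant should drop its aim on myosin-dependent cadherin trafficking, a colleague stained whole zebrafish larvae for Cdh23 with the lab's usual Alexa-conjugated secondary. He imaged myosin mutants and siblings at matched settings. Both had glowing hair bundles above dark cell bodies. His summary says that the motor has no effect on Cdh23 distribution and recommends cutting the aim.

Keep the aim for now. With wild-type cell bodies blank, this stain could not reveal a loss there, and faulty transport can still supply bundles. Restain using biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. Adjust conditions until wild-type cell bodies clearly exceed background without plateauing, and develop every genotype identically, including Cdh23-deficient and no-primary controls. Retain the Alexa stain for bundles. Decide on the aim after comparing cell bodies, reporting only relative differences because amplified signal is nonlinear.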